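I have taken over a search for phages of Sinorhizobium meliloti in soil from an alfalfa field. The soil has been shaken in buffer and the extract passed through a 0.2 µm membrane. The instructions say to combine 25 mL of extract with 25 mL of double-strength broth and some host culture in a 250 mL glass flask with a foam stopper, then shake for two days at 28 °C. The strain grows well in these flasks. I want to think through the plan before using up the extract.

An enrichment titre is only informative if the culture keeps enough liquid for hosts to grow and phages to be recovered. That becomes a real concern in small membrane-bottom wells resting on a sample. With a loose lid, they can evaporate or drain without being reliably refilled, which is why they need adhesive PCR film.

My culture will be 50 mL in solid glass. The membrane has already done its job and plays no part in the incubation. Nothing can drain out, and two days of evaporation through foam should remove only a small fraction of the volume. An airtight cover would solve no problem here, so I will keep the stopper and follow the instructions.

1. I will mix the extract and double-strength broth, with CaCl2 at a final concentration of at least 1 mM, since many phages need calcium to infect.
2. I will add actively growing host. A second flask will get sterile buffer in place of extract, so that I can recognise any plaques arising from the strain itself or the reagents.
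3. I will fit the foam stoppers and shake both flasks at 28 °C for two days.
4. I will pellet the cells from a portion of each culture and pass the supernatants through fresh 0.2 µm filters. I will do this even if the cultures are cloudy, since surviving bacteria can hide lysis.
5. I will plate tenfold dilutions in soft agar overlays with the host and incubate until the lawns have grown.
6. I will calculate PFU/mL by multiplying the plaque count by the fold dilution and dividing by the millilitres plated. Then I will pick well-separated plaques for purification.

If the lawns are healthy and have no plaques, I will record that this extract yielded no detectable phage for this strain and collect more soil.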